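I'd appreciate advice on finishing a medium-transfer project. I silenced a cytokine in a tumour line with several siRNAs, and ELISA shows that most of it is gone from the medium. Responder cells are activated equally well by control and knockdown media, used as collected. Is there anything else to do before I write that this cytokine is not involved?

Yes, you need to find out whether your responders were at their ceiling. In potent medium, the remaining cytokine and other factors with similar activity may sustain a full response, so your result cannot yet exclude a role.

Run your control medium undiluted and diluted 5-, 20-, 50- and 100-fold in serum-free medium. Keep going until activation drops. For each readout, select a point just off the plateau and comfortably above unstimulated cells. Commit to it, then run fresh replicates with control and knockdown media diluted alike. Exchange the starvation medium fully for the warmed mixture and measure early, around five minutes for phospho-ERK.

If a gap appears, try to close it with recombinant cytokine, topped up to the level in diluted control medium. Cross-check with a neutralising antibody and receptor blockade. If the undiluted control proves submaximal already, dilution is unnecessary and your negative result carries more weight.

Publish both results with the dilution stated. An effect in diluted medium would show a contribution under those conditions, without establishing necessity in tumours.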